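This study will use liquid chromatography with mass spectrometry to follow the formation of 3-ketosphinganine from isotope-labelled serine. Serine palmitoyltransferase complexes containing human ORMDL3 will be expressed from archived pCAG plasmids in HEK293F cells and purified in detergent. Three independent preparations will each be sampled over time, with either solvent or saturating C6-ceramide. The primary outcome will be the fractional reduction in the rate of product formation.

Most analysts would first normalise to an internal standard, fit slopes and compare them, accepting a correct coding sequence as proof of the protein. However, a more specific detector cannot compensate for an altered complex. In this expression system, one 14-nucleotide cloning remnant before the ORMDL3 start codon yields mostly protein that appears N-terminally shortened. The purified complex is assembled, about twice as active, and unresponsive to ceramide. All three preparations would share that defect.

We will therefore inspect the upstream junction before expression. Any plasmid carrying the remnant will be recloned through a restriction site that excludes all 14 nucleotides, with asparagine 2 preserved. This correction is known to restore inhibition, although the mechanism of shortening is unresolved.

Each preparation will be run on a gel that separates full-length ORMDL3 from a 16-residue N-terminal truncation. Any persistent lower band will undergo N-terminal identification by mass spectrometry.

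Inhibition will be calculated as one minus the ratio of the ceramide rate to the solvent rate, with a little over half expected. Only remnant-free, full-length preparations will enter the primary analysis.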